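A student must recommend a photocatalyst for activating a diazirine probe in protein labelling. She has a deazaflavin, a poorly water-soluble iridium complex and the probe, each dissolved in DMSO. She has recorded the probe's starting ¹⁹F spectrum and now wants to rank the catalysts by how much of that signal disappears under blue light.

**1. The usual design puts every catalyst in half DMSO, half water. Why is that unfair?**

The solvent that dissolves the iridium handicaps its rival. Excited deazaflavin turns DMSO into dimethyl sulfone, which speeds its own breakdown. Low conversion may then reflect a short catalyst lifetime.

**2. What should she set up instead?**

She should test 10 µM deazaflavin with 100 µM probe in phosphate-buffered saline (PBS), with just 2% DMSO from the stocks. The iridium gets 1:1 DMSO/water, and ideally each also gets the other medium. After 10 minutes of argon sparging, she irradiates at 450 nm for 1, 2, 5 and 15 minutes. Percentage conversion is 100 × (1 − R/R₀), where R is the probe integral divided by that of an added fluorine standard, and R₀ is the dark control's ratio.

**3. Which results should guide her recommendation?**

The PBS results matter most, since her proteins will be in buffer. Evidence on the size of the DMSO penalty is limited, but her own two media will show it. She should confirm her choice by labelling protein in aerated buffer.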